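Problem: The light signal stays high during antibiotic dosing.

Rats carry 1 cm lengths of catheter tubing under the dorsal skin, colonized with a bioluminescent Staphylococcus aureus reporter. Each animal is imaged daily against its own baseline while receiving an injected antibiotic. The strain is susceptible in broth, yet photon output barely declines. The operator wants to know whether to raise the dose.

Check drug access first. Tubing under the skin carries no blood flow, and tissue and immune cells plug its ends. Bacteria inside may keep glowing because little antibiotic reaches them.

Repeat at the same dose with tubing split lengthwise before inoculation. Implant every piece, including controls, with its open channel facing down against the tissue, and check for flipping before closure.

Evidence for the size of the benefit is limited, so include some intact tubes. Compare drug with vehicle within each format, and confirm the imaging with terminal colony counts.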